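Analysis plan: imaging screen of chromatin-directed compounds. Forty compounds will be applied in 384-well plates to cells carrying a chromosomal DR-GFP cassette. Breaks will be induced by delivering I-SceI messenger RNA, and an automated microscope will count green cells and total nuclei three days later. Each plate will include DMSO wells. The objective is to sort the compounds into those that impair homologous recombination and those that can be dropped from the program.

Plate every compound and DMSO both with and without I-SceI, at matching dose and duration, and analyze the no-nuclease wells first. A compound that turns cells green by itself can replace the signal lost through inhibition and be wrongly dropped. A microscope is as vulnerable to this as a cytometer, and neither replicates nor normalization will remove it.

Where background is unchanged, compare green fractions with DMSO as usual. Where it rises appreciably relative to the induced signal, label the compound confounded. Subtraction is only approximate because the signals may not add.

Retest confounded compounds in parental cells with a non-replicating recombination reporter plasmid linearized in vitro. Pretreat for two hours, transfect cut and intact versions in parallel with a marker, and run flow cytometry at 24 hours, confirming an unchanged cell cycle. Define F as reporter-positive count times mean intensity, divided by the same product for the marker. Compare 100 × F(cut)/F(intact) between treatments.

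Evidence for this artifact is limited to one drug in one reporter line, so the control wells will decide each case. Plasmid results will support, but not prove, chromosomal inhibition.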